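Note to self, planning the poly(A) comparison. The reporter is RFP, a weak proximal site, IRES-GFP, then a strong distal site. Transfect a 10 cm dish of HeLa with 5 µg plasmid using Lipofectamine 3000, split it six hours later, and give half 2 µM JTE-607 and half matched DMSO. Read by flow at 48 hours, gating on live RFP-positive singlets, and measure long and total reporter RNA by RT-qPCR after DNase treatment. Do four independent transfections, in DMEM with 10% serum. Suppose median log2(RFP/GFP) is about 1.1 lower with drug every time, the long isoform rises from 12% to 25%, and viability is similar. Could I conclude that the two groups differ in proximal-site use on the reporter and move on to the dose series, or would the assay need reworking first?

Both isoforms encode RFP, but only the long one carries IRES-GFP, so less cleavage at the proximal site should lower RFP/GFP. That is a sensible direction for JTE-607, which inhibits the cleavage nuclease CPSF73 and could let more transcripts run past a weak site.

Could the groups simply have received different amounts of plasmid? I split one transfected dish before treatment, the readout is a ratio within each cell, and the effect repeats in four independent transfections, so I can drop that. Similar viability and live gating argue against selective death. Gating on RFP could bias which cells I see if the drug lowers expression, but the RNA measurement does not depend on that gate.

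My more serious worry would be translation, since a stressed cell might favour the IRES over the cap and change the ratio without changing processing. That would not by itself raise the long RNA fraction, though. Going from 12% to 25% is a 2.08-fold increase, which predicts a fall of about 1.06 in log2(RFP/GFP), and I see about 1.1. There is essentially nothing left for a translational effect to explain. Residual plasmid could inflate the long amplicon, but the samples are DNase treated, and contaminating DNA would not make the protein ratio shift to match.

What about RNA that only looks like readthrough? A cryptic promoter upstream of GFP, or selective stabilisation of the long isoform, could move both readouts. Steady-state measurements cannot strictly exclude either, but each would require an additional drug effect for which I have no evidence, when the known action of the compound already accounts for the result. I am also only claiming a difference on this reporter, without claiming absolute cleavage rates or anything about endogenous genes.

With those results I would be confident in concluding that proximal-site use is lower with drug, with the short isoform falling from about 88% to 75% of reporter RNA. The assay does not need reworking, and I would go on to the dose series as it stands.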